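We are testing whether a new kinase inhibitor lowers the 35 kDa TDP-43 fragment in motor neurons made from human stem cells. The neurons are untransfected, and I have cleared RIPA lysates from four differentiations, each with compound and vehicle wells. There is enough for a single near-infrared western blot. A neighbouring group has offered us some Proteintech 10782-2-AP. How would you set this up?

Probe with Abcam ab57105, diluted 1:1,000, overnight at 4°C, followed by a near-infrared anti-mouse secondary. The offered polyclonal can detect full-length TDP-43 in neurons yet overlook the basal fragment, despite an overlapping immunogen. A reduction exceeding half, which GSK3 inhibition can cause, could go unseen and make your compound look inactive.

This preference comes mainly from neuroblastoma cells, and findings elsewhere are mixed. Before spending your only blot, compare both antibodies on spare untreated neurons and confirm that the fragment would remain quantifiable after losing most of its signal.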